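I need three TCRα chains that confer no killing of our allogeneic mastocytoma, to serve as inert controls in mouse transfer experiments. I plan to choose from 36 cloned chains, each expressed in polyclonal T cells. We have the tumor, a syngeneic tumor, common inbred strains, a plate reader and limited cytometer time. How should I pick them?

You will be selecting on an absence, so ask what else could silence your test. Whenever a signal needs steps beyond the activity itself, active candidates can look blank. A phage, for instance, can multiply in a bacterium yet form no plaques, since those also require repeated spread through agar.

The convenient test here, proliferation against the tumor, requires division as well as recognition. On limited evidence it misses about half the chains that confer killing, possibly because costimulation is weak. Your supposedly inert control could attack the tumor and shrink your apparent treatment effect.

Run two 72-hour screens, each with 100,000 responders per well. Use 50,000 mitomycin-treated tumor cells in one, and 300,000 treated splenocytes of the tumor's MHC haplotype in the other, with syngeneic and vector-only controls. Treat a chain that passes either as a possible killer. Then spend your cytometer time on the double negatives, which aren't yet proven inert. Culture them with fluorescent tumor at 2:1 for 24 hours, stain with propidium iodide, and choose three whose killing matches that of vector-only cells.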